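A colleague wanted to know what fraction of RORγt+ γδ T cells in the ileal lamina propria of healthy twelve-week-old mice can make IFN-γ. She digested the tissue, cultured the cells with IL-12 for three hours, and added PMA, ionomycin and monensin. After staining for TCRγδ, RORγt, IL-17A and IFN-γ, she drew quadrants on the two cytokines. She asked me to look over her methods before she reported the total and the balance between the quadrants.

The panel is suitable, but the priming cytokine should be IL-23. IL-12 brings out IFN-γ+IL-17A− cells about equally well, yet it is worse at eliciting cells that make both cytokines. Her total is therefore likely to be low and her quadrants tilted toward single producers. A plausible reason is that these cells keep their IL-23 receptor after acquiring Tbet. Dropping the priming would leave almost no IFN-γ at all.

I advised repeating the assay on fresh cells in complete medium at 37°C. They should receive 40 ng/mL mouse IL-23 for 3 hours without a transport inhibitor. She should then add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin), wait 3.5 hours, wash in cold PBS and stain.

The total is the sum of both IFN-γ+ quadrants as a percentage of live RORγt+ γδ T cells, less the monensin-only percentage. She should report each quadrant and name the stimulus. Because the size of the gap is not well established, she should keep a paired well with 20 ng/mL IL-12.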